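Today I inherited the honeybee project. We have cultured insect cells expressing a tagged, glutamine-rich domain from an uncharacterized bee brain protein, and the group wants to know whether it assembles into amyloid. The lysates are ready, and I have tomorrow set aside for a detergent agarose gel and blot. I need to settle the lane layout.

The natural first move is to look for an unheated smear and insist that boiling removes it. But I know nothing about this domain's stability. Its amyloid might partly outlast boiling, or remain outside the gel until heated, and I would wrongly discard it in both cases. I can't predict how likely that is, so each lysate gets two neighboring lanes, after 7 minutes in SDS at room temperature or at the boil. A polymer smear in either will count toward amyloid. Only my heat-sensitive prion control is required to collapse.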